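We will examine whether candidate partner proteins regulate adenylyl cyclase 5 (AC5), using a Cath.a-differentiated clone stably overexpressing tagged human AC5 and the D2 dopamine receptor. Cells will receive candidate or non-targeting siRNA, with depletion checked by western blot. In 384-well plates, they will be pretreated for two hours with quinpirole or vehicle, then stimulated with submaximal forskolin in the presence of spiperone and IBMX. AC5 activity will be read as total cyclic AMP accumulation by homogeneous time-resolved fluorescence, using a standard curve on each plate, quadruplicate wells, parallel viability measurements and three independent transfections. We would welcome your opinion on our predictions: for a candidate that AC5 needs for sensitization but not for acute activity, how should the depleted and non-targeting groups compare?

After vehicle pretreatment, depleted and non-targeting cells should give similar forskolin responses. After quinpirole, non-targeting cells should produce markedly more cyclic AMP, whereas depleted cells should stay nearer their vehicle level. The quinpirole-to-vehicle ratio should therefore fall towards one, with partial depletion giving a partial fall.

The vehicle wells report acute activity, which does not require the candidate. The quinpirole wells report the adaptation that does, unmasked when spiperone ends D2-mediated inhibition. IBMX largely removes differences in cyclic AMP breakdown, and submaximal forskolin leaves room for an increase.

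Forskolin also stimulates the native cyclases, but to conceal this effect they would have to supply much of the sensitized signal independently of the candidate. In a clone overexpressing AC5, which responds strongly to forskolin, their share should be small. They might leave a little residual sensitization, but would not change the pattern.

Compare the ratios across the three independent transfections. A reduced ratio with confirmed depletion, preserved vehicle responses and unchanged viability is the result expected of such a partner.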